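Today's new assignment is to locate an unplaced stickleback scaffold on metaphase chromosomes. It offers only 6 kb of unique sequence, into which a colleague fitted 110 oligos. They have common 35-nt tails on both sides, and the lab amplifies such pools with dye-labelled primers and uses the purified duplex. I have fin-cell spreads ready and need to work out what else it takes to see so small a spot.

A quick attempt could return a blank slide, and I would wrongly blame the scaffold design. With one fluorophore per strand, there is very little to see.

The tails can recruit fluorescent secondary oligos, so how many kinds of tail do I really have? The design file shows two, but PCR also creates their reverse complements, and either strand can bind the denatured locus. A pair of secondaries would leave half my tails bare, giving up a theoretical 40% of the light.

So my shopping list is both tail sequences and both reverse complements, each trimmed by 2 nt on the genomic side and doubly end-labelled in the primer colour. Mixing complementary oligos feels wrong, yet their pairing need not erase the advantage of covering every tail.

I'll put 1 µL of the combined 10 µM stock into the hybridization mix with the probe, denature it all, and leave it on denatured spreads overnight at 37°C. I can skip strand removal.

This approach comes from plant chromosomes, so fish need their own check. Matched exposures should brighten from no secondaries to two to four.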